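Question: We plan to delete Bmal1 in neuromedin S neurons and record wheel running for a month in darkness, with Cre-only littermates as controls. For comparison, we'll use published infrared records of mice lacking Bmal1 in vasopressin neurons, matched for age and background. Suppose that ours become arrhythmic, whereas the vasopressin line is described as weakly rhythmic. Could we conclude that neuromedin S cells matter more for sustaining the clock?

Best answer: The usual objection would be an effect of the Cre transgene itself, but your Cre-only littermates cover that.

What troubles me is that the measuring method changes along with the thing being compared. Close to the edge of rhythmicity, the same defect can look partial by one measure and complete by another, so a difference between methods can pass for biology.

Here one cell type gets wheels and the other gets motion sensors, and that pairing is liable to exaggerate the importance of yours. Vasopressin-neuron Bmal1 knockouts usually retain a weak home-cage rhythm, yet most can become arrhythmic on wheels after 10–20 days in darkness. Mice lacking Bmal1 in neuromedin S neurons can also lose wheel rhythms gradually, while their home-cage and temperature rhythms resemble those of the vasopressin line. You could get your supposed result from two equally impaired lines.

So no, the conclusion wouldn't follow, and you can't argue that wheels gave your mice their best chance of showing a rhythm. The discrepancy has no known cause and isn't seen consistently across labs, so check it directly. Record both lines for four weeks in darkness, with motion or temperature alongside running, and ideally add groups without wheels. Score each animal's first and final weeks separately by chi-square periodogram, making sure that controls pass and that mutants are still running enough. Then compare the fraction rhythmic between lines only within the same assay and the same week.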